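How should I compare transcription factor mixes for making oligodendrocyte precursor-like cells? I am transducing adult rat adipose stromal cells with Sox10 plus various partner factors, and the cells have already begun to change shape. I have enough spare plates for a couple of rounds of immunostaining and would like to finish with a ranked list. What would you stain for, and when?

The usual choice is an early O4 count, but Sox10 alone makes these cells proliferate and express O4 without fully converting, so incomplete mixes look successful. Instead, rank by the percentage of cells with myelin-associated glycoprotein (MAG), a small soma and branched processes, compared with Sox10 alone. Fix at four and six weeks, since converted cells first appear at three to four. MAG rises unusually early here and is absent beforehand, unlike MBP, MOG, CNPase and O1. The evidence comes from one laboratory, so check that MAG stays rare in vector-only and Sox10-only wells.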